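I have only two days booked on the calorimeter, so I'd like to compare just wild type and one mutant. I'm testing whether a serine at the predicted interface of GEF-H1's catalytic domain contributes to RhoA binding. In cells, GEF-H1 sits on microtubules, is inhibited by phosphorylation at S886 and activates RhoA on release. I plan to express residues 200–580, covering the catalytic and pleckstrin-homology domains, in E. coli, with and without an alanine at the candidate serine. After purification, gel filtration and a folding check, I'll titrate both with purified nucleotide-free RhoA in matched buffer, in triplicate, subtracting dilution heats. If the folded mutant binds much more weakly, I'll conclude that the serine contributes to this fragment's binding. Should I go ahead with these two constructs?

The first thing to settle is whether a bacterial fragment can report on a protein so heavily regulated in cells. S886 lies well outside residues 200–580, and there will be no microtubules in the calorimeter, so neither restraint applies. You keep the catalytic domain and its neighbouring pleckstrin-homology domain, and your conclusion is limited to that fragment. A phosphomimetic or full-length construct would answer a different question.

Next is whether calorimetry suits an enzyme and its substrate, since it needs a binding equilibrium. Exchange factors bind nucleotide-loaded GTPases only weakly, but they stabilize the nucleotide-free state, which is the one you have chosen. With no nucleotide present, there is no exchange reaction to add heat. Matched buffer and dilution subtraction cover the main remaining backgrounds.

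The alanine could weaken binding by damaging the protein, but gel filtration and the folding check address aggregation and unfolding. A subtle local rearrangement would still mean the serine contributes, and you aren't claiming a direct contact. The substitution could also change the binding heat without changing affinity, but a titration fits those separately, and your criterion is weaker binding.

Time looks adequate. Six titrations and a few dilution runs, at one to two hours each, fit into two full days, whereas a third construct would squeeze your replicates.

That schedule does assume the RhoA stays the same throughout, and small GTPases are much less stable once stripped of nucleotide. If it lost activity while you ran wild type on the first day and mutant on the second, the decline would distort the mutant's fits and could be mistaken for an effect of the alanine. Checking the GEF-H1 fragments' folding would not catch that. Run order deals with it at no cost, because a normal wild-type curve after a weak mutant curve shows that the RhoA was still competent.

Go ahead with these two constructs, alternating mutant and wild-type titrations from the same RhoA preparation and finishing on wild type.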